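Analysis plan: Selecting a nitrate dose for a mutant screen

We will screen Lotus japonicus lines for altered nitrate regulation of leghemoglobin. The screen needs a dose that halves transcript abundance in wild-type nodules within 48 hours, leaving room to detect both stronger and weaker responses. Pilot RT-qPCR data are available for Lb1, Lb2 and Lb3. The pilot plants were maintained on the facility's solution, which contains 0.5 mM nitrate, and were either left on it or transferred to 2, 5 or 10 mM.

The dose will be chosen from a new series anchored at zero nitrate. Although 0.5 mM allows nodulation, it can lower these transcripts by about a third to more than half in two days. The halving we seek could therefore occur at or below the pilot's lowest concentration, and treating that concentration as 100% expression could lead us to screen at far too high a dose.

1. All plants will receive nitrogen-free Broughton and Dilworth medium from inoculation, relying on their nodules for nitrogen. This condition matters most to the estimate.
2. For the last 48 hours of the four-week growth period, groups will receive 0, 0.1, 0.5, 2, 5 or 10 mM KNO₃. Nitrate-free salt controls will receive matching KCl.
3. Every group will be harvested at one age, since Lb1 and Lb2 decline as nodules mature.
4. Each gene will have its own assay, because abundant, less responsive Lb3 would dominate a combined signal. One primer will lie in the 3′ untranslated region for Lb1 and one in the 5′ untranslated region for Lb2.
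5. Efficiency-corrected quantities will be divided by the geometric mean of ubiquitin and eIF4A, once their stability is confirmed.
6. We will verify that KCl resembles no treatment and that class 1 phytoglobin transcripts rise at 5–10 mM, which argues against general RNA loss.
7. For each gene we will report f = 1 − (expression at 0.5 mM / expression at 0 mM). A value above 0.5 places the halving dose below the facility's usual concentration.
8. We will interpolate the dose giving half of the 0 mM expression, extending the series if it does not bracket that point.

The pilot will be reported as a comparison of low and high nitrate. We will not rescale it, since the effect of continuous low nitrate is uncertain. The selected dose will describe transcripts only, and effects on protein or fixation will need their own assays.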